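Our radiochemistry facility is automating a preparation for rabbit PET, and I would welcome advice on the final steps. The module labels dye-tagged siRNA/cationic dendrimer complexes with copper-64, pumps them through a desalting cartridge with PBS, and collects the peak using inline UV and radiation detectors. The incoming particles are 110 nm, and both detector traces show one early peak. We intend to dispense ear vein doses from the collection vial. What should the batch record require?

Require filtration after collection, and make the filtered product the basis of every dose. Your cartridge exposes electrostatic complexes to resin and PBS just as a manual PD-10 does, so it may produce micron-scale aggregates capable of lodging in the lungs. Neither detector measures particle size.

1. Route the collected peak through a sterile 0.22 µm PVDF membrane into a fresh vial. Budget for keeping about 80%.
2. Sample that vial for radiochemical purity, activity per milliliter and particle concentration, using a fluorescence calibration prepared from the same complexes.
3. Multiply the dose per kilogram by the rabbit's mass and divide by this concentration. Check the resulting volume against your injection limit and activity requirement.

Experience with other carriers may not transfer to dendrimers, so qualify the sequence with stable copper. Record recovery, and size the material after labeling, the cartridge and the membrane. The product should have one population, polydispersity under about 0.3, and no free siRNA band on agarose unless treated with heparin. If labeling pushes the main peak toward 200 nm, the membrane will remove your product too, so use the lowest chelator loading that labels efficiently.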